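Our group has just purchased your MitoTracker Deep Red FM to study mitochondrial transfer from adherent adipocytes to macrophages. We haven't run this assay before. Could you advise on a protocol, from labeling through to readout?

We recommend pairing Deep Red with a genetic label, because the dye can leak from adipocytes and stain macrophages without any mitochondrial transfer. Use it for a pilot, and quantify with mito-GFP donors, ideally transduced before differentiation.

- The day before co-culture, stain adipocytes with 50 to 100 nM dye, from a 1 mM DMSO stock, in serum-free medium for 30 minutes at 37°C, protected from light.
- Wash five times with warm complete medium. Cells keep releasing dye after rinsing, so rest them in dye-free medium at least overnight, preferably 24 hours, then wash twice more. Pipette gently, as adipocytes detach easily.
- Label macrophages with CellTrace Violet and add them at about 1:1 for 4 and 24 hours.
- Include unstained donors, single-color controls, donors in 0.4 µm inserts, and macrophages given 0.1 µm filtered medium conditioned by stained, rested donors for the full assay duration. Signal from that medium indicates leakage, so your adipocytes may need a longer rest or less dye. A clean result cannot exclude dye exchange through contact.
- For flow cytometry, collect at least 10,000 live, single, Violet-positive, CD45-positive cells. Read Deep Red in the APC channel and GFP in FITC.
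- Confirm by confocal imaging. Internal GFP puncta support uptake, while a uniformly far-red network suggests free dye. LAMP1 staining identifies material in lysosomes.

If transduction is impractical, use donors and macrophages from different species, then detect transfer with a species-specific mitochondrial antibody or mtDNA qPCR on sorted macrophages.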